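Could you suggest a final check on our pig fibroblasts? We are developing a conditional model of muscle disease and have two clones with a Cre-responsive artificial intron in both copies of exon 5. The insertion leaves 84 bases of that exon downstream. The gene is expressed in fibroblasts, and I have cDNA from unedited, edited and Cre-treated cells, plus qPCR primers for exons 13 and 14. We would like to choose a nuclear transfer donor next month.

The natural first move is to pick whichever clone looks most normal with your existing primers. However, they would also count RNA in which the cassette's donor has spliced directly onto exon 6. That event can remove your 84 bases from a share of transcripts before Cre and practically every transcript afterwards.

Your biggest risk is that 84 is divisible by three. Skipping would discard the cassette's stops and just 28 amino acids, possibly leaving an active protein.

1. Start retargeting to a position where losing the downstream piece shifts the frame and introduces an early stop.
2. Meanwhile, amplify your cDNAs from exon 4 to exons 6 and 7. Sequence all bands, especially any that run 84 bases short.
3. Quantify the junction of that piece with exon 6 alongside exons 13 and 14. Calculate 100 × 2^(−ΔΔCt) against unedited cells. A selective junction deficit points to skipping.
4. Confirm protein loss after Cre before committing to a donor.

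Published insertions behave inconsistently, and there is no established skipping rate, so any replacement clones need these checks too.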